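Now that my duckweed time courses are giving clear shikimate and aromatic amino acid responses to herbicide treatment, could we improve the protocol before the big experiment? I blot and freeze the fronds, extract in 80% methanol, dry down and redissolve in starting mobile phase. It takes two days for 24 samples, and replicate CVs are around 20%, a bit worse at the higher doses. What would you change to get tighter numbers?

I'd add internal standards and drop the dry-down, which costs time and adds variable losses.

- Put labelled phenylalanine, and ideally labelled shikimate, in the extraction solvent.
- Bead-mill about 30 mg frozen, extract in 600 µL, spin and dilute fivefold or more in starting mobile phase. Check shikimate's peak shape and sensitivity in controls first.
- Rinse, blot for a fixed ten seconds and freeze within a minute, harvesting in random order at matched times of day.
- Normalise to freeze-dried weight if you can, since injured fronds hold water differently, which may explain the worse high doses.

First, compare six aliquots of one pooled powder with six separate cultures. If the aliquots already agree within 10%, the scatter is mostly from culture or harvest, so standardise starting frond number and add replicates.

Glyphosate can raise arogenate, which becomes phenylalanine in unbuffered or acidic extracts, unnoticed by labelled phenylalanine. If that's your herbicide, also prepare a high-dose aliquot at pH 10 throughout, and switch if phenylalanine reads lower.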